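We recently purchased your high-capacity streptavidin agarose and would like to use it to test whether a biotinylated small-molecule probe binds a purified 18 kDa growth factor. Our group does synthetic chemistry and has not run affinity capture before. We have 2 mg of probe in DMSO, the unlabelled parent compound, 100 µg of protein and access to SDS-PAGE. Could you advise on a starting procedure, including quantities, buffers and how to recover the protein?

We suggest loading the probe onto the resin, capturing the protein and testing whether the parent compound competes. Prepare four tubes: probe, probe plus parent, biotin-blocked resin without probe, and probe without protein. The resin control matters because some growth factors stick to the beads themselves.

Use 10 µL settled resin per tube, washed three times in PBS, pH 7.4, with 0.05% Tween-20. Pellet at 1,000 × g for one minute between washes. Add 2 nmol probe in 200 µL buffer (10 µM), or biotin for the control, rotate for 30 minutes at room temperature and wash three times.

Meanwhile, preincubate 2 µg protein in 200 µL buffer for 30 minutes with DMSO or 100 µM parent, solubility permitting, keeping DMSO at 1% throughout. Add to the resin and rotate for one hour at 4 °C. Save the supernatant, then wash quickly three times with 500 µL cold buffer.

Recover the protein in 30 µL reducing SDS sample buffer at 95 °C for five minutes. Run input, supernatants and eluates on a 15% gel and stain with Coomassie or silver. Boiling releases streptavidin subunits near 13 to 16 kDa, which the protein-free tube will identify.

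A probe-dependent band that the parent weakens supports specific binding. If every protein-containing tube gives a band, try 300 mM NaCl and less resin. If none does, shorten the washes or try a longer linker.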